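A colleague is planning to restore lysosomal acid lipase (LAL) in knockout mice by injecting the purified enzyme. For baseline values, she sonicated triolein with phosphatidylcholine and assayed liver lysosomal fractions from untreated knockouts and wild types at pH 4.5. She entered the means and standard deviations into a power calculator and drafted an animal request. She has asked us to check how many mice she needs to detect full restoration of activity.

The request should wait for a new baseline. LAL needs negatively charged phospholipids for full activity, while other liver acid lipases do not. On phosphatidylcholine alone, untreated knockouts can already look normal, leaving no restoration to detect with any number of mice.

She should reassay both genotypes using 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar). The new genotype difference, Δ, and standard deviation give roughly 16(SD/Δ)² + 1 mice per group for 80% power. Her original emulsion is best kept for studying the other lipases.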